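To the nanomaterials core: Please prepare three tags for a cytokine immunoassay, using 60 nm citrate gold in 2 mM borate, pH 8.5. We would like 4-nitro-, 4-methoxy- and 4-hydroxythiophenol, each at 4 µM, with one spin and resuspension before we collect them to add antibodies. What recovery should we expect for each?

Your order treats the coatings as interchangeable, but each displaces the charged layer that keeps the colloid dispersed. Particles left with too little charge stick together, especially when packed into a pellet. Here that layer is citrate, and recovery will depend on the thiol replacing it. Expect nitro to match uncoated gold, methoxy to lose about four fifths of its absorbance after the spin, and hydroxy to precipitate completely. You would have one working channel.

Although methoxy and hydroxy are polar, stability in this system tracks the Hammett constant, and both are electron donors with negative σp. We recommend starting from strongly positive values and then selecting by spectrum. Keep nitro (0.78), add cyano (0.66), and take trifluoromethyl (0.54) as the third if single-tag spectra distinguish it from nitro. We would release each batch only if it resuspends red, with absorbance near 539 nm matching an identically spun uncoated control.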